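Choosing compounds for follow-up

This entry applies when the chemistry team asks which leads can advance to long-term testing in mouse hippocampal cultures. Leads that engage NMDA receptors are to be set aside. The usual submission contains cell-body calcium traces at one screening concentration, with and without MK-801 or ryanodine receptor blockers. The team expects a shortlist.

1. Clear no lead on these traces alone. A somatic response can ignore MK-801 and disappear with store blockade despite substantial NMDA receptor entry, so the wrong leads could advance.

2. Retest several concentrations with neither blockade, each, and both, because the apparent source can change with dose.

3. Quantify neurites and total cellular area alongside somata. The missed entry probably occurs in dendrites, where these receptors concentrate.

4. Verify every apparent negative by uptake, since neurite imaging is unproven as a replacement. Apply ⁴⁵Ca with the lead for ten minutes, wash in ice-cold calcium-free buffer with 2 mM EGTA, lyse, and count.

5. Where uptake rises, calculate fractional block as 1 − (lead with blocker − blocker alone)/(lead − vehicle). The subtraction matters because MK-801 itself can cut resting uptake by about half.

6. Set aside leads whose evoked uptake is blocked by MK-801, as this indicates direct or indirect receptor engagement. Shortlist those with no MK-801-sensitive response in either assay, stating the concentrations covered.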